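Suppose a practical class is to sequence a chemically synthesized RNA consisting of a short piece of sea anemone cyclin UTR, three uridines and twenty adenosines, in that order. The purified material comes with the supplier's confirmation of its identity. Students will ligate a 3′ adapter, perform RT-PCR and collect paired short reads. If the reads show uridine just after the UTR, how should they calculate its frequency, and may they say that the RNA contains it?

A base in a read has two possible origins. Either it was in the input RNA, or it entered the record during preparation, sequencing or analysis. When the input is unknown, reads from one library cannot separate these origins. That is the difficulty with natural sea anemone c-mos and cyclin tails, where amplicons in all likelihood overstate the uridine beside the UTR and a different library method is needed before interpreting it.

Here the input is known. The RNA was built with three uridines at that very place, and its identity was confirmed independently of the class's reads. The ordinary calculation therefore applies, and it follows from the layout of the molecule.

First, each read pair covers one amplified copy, so merge the pair and keep it if both the UTR segment and the adapter are recognizable.

Second, the adapter marks the RNA's 3′ end, and the synthesis design marks the end of the UTR segment. Everything between those landmarks is the tail. Number its bases from the UTR side, remembering that uridine appears as T in the sense-strand DNA read.

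Third, a tail can report on a position only if it extends that far. Let N(i) be the number of tails reaching position i, and let U(i) be the number with uridine there. The frequency among reads is then f(i) = U(i) / N(i).

Fourth, compare the profile with the design, which predicts values near one at positions one to three and near zero afterwards. Small departures are ordinary in synthesis and sequencing, and do not call the built-in uridines into question.

The students need no second library for this conclusion. They should plot f(i) and report uridine at the first three positions as a real part of the RNA.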